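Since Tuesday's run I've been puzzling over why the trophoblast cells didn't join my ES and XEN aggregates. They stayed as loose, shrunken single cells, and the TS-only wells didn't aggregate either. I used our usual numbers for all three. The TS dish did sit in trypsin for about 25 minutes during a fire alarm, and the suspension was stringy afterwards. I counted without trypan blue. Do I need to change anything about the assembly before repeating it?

No, keep the assembly as it is. The 25 minutes in trypsin almost certainly damaged the TS cells. Stringiness means DNA from lysed cells, your count would have included dead ones, and the failed TS-only wells point to that suspension.

Repeat with a fresh, healthy dish, trypsinising for your usual time, typically 3 to 5 minutes, then quenching promptly with serum-containing medium. Pipette gently and count with trypan blue, aiming for at least 90% viability and seeding by live count. If it's stringy again, use another dish, since DNase clears the strings but won't rescue damaged cells.

Keep the TS-only wells, which should aggregate overnight. If they don't despite good viability, check the medium, including FGF4 and heparin in the maintenance culture, and thaw an earlier vial.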